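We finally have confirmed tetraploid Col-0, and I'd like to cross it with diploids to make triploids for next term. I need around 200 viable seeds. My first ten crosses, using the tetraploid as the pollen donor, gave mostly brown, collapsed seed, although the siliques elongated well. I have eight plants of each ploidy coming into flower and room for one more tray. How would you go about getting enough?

Reverse the cross, using the tetraploid as the mother and the diploid as the pollen donor. Your collapsed seed is typical of the triploid block, in which an extra paternal genome keeps the endosperm from cellularising properly. Col-0 is particularly severe as a tetraploid father, but the opposite direction gives small, mostly viable triploid seed.

I'd do 25 to 30 crosses across your eight tetraploids. Budgeting a cautious 10 to 15 good seeds per cross, that should cover your 200 with some to spare.

- Choose the two or three largest closed buds on a vigorous inflorescence, skipping the first few flowers on the stem. Remove open flowers, siliques and younger buds, then take out all six anthers before they shed.

- Pollinate one or two days later, when the stigma is fluffy, with freshly opened diploid flowers. Repeating the next morning helps seed set.

- Leave a few emasculated pistils unpollinated. They shouldn't set seed, which checks your technique, since accidental selfing gives tetraploids.

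- Open one or two siliques after about ten days. If most seeds are green and filled, you're on track, and otherwise you still have time for more crosses.

- Bag the siliques as they yellow, at around three weeks, and dry the seed for two weeks. Don't discard the small ones, as those are what you want.

Before term, stratify about 20 seeds for three days at 4 °C and test germination on half-strength MS. Confirm a few seedlings by flow cytometry or chromosome counts, expecting 15 chromosomes. Unusually large seeds deserve suspicion as tetraploid selfs.

I'd sow the spare tray now, mostly with tetraploids and a few diploids for fresh pollen, to give yourself a second round. If the class specifically needs paternal-excess triploids, use diploid Ler mothers instead, which tolerate tetraploid Col-0 pollen better, though the offspring will be hybrids. Any plump seeds from your first crosses are also worth sowing and checking.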